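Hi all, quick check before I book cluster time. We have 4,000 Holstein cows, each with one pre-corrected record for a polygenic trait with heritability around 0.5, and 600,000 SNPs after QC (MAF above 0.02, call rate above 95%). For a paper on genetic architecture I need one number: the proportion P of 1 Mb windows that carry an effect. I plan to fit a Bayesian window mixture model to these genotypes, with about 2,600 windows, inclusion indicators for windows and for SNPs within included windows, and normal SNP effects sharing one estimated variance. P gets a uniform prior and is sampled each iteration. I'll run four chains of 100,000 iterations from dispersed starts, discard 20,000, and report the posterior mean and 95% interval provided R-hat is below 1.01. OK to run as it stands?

The first concern is mixing, since indicators for correlated SNPs can move slowly. Four dispersed chains should expose gross failure, but R-hat shows only that they agree on a posterior. The uniform prior is not obviously harmful, and 4,000 records at a heritability of 0.5 should estimate genomic variance well. Neither establishes that the data can count the windows producing it.

The inner indicators and shared variance also influence that count. Many windows with small effects and fewer windows with more or larger effects can give almost the same genetic values. With individually weak signals, separating them depends heavily on the assumed effect distribution. A single normal is restrictive, so a few large loci could raise the variance and push small effects out. The interval would not include this model error.

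The markers and animals add another difficulty. Holsteins have long haplotypes and large paternal families, so SNPs track neighbouring windows and genome-wide relationships as well as local effects. An empty window can therefore earn inclusion. The MAF filter removes rare variants, whose effects may then be represented by many common SNPs across several windows. Both could inflate P, possibly towards one, even with excellent convergence. The call-rate filter is unlikely to matter, and ordinary pre-correction does not remove this linkage.

The unresolved risk is thus that P describes how the model spreads signal more than how many windows contain causal variants. That would matter little for prediction, but here it is the entire result.

The analysis should not run as it stands. First simulate phenotypes on these genotypes at a heritability of 0.5, with true P of, say, 0.05, 0.2, 0.5 and 0.9, using unequal effects and withholding the causal SNPs from the fitted panel. Report the real estimate as architecture only if replicate fits recover those values with reasonable interval coverage. Confidence that this calibration is needed is high, although the size of any bias is unknown.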